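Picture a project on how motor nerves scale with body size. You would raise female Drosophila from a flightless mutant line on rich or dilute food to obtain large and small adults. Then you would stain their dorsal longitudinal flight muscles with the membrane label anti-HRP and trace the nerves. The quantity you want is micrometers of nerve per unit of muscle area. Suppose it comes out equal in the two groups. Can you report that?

Rejecting that result because these are flight mutants would be a mistake. You'll recall that in several such lines, aging females keep or gain nerve length while their terminals lose synaptic markers. That matters when you use length to claim that synapses are healthy.

But look at what we're after here. We want the amount of nerve covering the muscle, and a branch counts toward that with or without synaptic proteins. Tracing measures it directly. So divide traced length by muscle area for each fly, compare the diets, and report your coverage result.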